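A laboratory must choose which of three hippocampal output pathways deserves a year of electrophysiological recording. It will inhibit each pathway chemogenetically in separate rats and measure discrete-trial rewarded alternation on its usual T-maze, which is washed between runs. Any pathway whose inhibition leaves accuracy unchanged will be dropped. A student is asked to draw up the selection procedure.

Why might this screen discard a useful pathway? Partly impaired rats can compensate by recognizing the physical arms. Washing reduces smells but preserves appearance and texture.

What should be added before choosing? Include sessions on a symmetrical cross rotated unpredictably by 90° or 180°, in either direction, between sample and choice, so that all intramaze cues become unreliable. Keep the start south and the barrier north, rewarding alternation by room location.

When can testing begin? Start after standard training and at least four drug-free rotation sessions, with controls comfortably above chance.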